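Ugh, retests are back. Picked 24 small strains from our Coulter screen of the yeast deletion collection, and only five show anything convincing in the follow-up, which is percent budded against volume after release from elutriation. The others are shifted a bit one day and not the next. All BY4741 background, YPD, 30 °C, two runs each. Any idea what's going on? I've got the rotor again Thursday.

Most likely you have up to five real hits, and the rest have little or no Start phenotype. That's a reasonable yield, since a Coulter screen also picks up strains that are small for other reasons.

- Slow growth is the likeliest one. It can shift your curves too, even in the five, because daughters born the same size wait about equally long, so slower ones bud smaller. Check doubling time and budding index in log phase, and favor small strains with normal growth and fewer unbudded cells.
- Variation between elutriations probably explains the shifts that come and go. Match starting volume, harvest density and time spent chilled, start with fractions under 5% budded, and score 200 cells per point blind.
- Some original calls may have been noise. Resize three independent cultures each, sonicated and below about 1 × 10⁷ cells/mL, alongside BY4741.

Before Thursday, do those flask checks and plot volume at 50% budded by date for your existing runs. If strains move together, it's a day effect. Shifts within the spread of your wild-type runs aren't worth chasing on two replicates.

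Spend the rotor time on wild type and as many of the five as fit, adding whi5 as a positive control if there's room. Compare minutes to 50% budded from matched starting volumes: losing a Start inhibitor should shorten the wait, while slow growth alone shouldn't change it much, at doubling times up to about two hours. Then confirm hits with fresh deletions or complementation, since collection strains can carry secondary mutations. For any borderline favorites, time-lapse of daughters, comparing G1 duration at matched birth size, will resolve a small shift better than another elutriation.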